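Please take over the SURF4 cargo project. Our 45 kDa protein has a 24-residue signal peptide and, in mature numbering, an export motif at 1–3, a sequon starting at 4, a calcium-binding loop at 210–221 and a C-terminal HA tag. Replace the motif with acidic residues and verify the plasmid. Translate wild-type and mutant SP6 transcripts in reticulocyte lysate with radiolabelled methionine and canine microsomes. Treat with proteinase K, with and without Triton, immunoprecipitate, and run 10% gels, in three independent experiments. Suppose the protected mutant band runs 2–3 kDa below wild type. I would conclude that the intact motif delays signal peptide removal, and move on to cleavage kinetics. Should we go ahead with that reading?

Let's start with what could move this band by 2–3 kDa. A 24-residue signal peptide weighs roughly 2.5 kDa, so retention on wild type and removal from the mutant would fit. The motif sits right beside the cleavage site, which makes that plausible. Protection from proteinase K that disappears with Triton tells us the protein entered the microsomes, but it doesn't tell us how it was processed there.

Those microsomes also add N-linked glycans, and one core glycan shifts a band by roughly the same amount. Our sequon starts at residue 4, immediately after the residues we are replacing. Sequon use depends on the neighbouring sequence and can be sensitive to nearby signal cleavage, so the acidic residues could reduce glycosylation, although results on this effect differ between labs. We would then have a cleaved, glycosylated wild type running above a cleaved, unglycosylated mutant. Both would be protected and both would carry HA, giving exactly the proposed result with no delay in cleavage.

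Could something else shift it? Acidic substitutions can alter SDS binding, but they more often slow migration. The calcium-binding loop is distant, unchanged and denatured on the gel. Differential SURF4 export is also unlikely to matter, because this system does not efficiently carry cargo onward for Golgi processing.

We should therefore hold off on kinetics and make one addition: treat both protected samples with and without Endo H, and run them beside the uncleaved products translated without microsomes. If the gap closes and both fall below their precursors, glycosylation is the likely explanation. If deglycosylated wild type aligns with its precursor while the mutant runs below its own, signal peptide retention is supported and kinetics are worthwhile. We can't yet say which will happen, but we can be quite sure the original gel risks confusing the two.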